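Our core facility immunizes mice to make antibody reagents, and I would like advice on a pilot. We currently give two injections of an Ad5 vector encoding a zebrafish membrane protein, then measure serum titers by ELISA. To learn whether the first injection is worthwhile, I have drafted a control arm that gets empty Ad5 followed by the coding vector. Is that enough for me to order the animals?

The customary empty-vector control will probably exaggerate the first injection's value, because earlier Ad5 usually reduces or abolishes a mouse's antibody response to an antigen that Ad5 later encodes. Add an arm given buffer and then the coding vector on the same schedule. Subtract its mean log titer from the two-dose mean to find what the first injection adds. Antibodies occasionally rise after vector exposure, as with epitopes displayed on the capsid fiber, and laboratories disagree. Check your own direction by calculating empty-first minus buffer-first, with a two-sided confidence interval.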